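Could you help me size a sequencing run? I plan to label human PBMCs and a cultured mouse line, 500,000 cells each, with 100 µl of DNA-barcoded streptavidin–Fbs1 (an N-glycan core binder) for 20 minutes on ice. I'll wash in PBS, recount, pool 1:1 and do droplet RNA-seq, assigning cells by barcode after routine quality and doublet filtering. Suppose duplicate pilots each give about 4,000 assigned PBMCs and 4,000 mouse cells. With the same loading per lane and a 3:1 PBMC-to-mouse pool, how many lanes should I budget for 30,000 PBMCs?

The pilots yield about 8,000 assigned cells per lane, and the question is whether that yield carries over to a different mixture. PBMCs are roughly 7–10 µm across, against perhaps 15 µm for a cultured line, so they have around a quarter to a half of the surface area and may carry fewer tags. If this caused substantial selective loss, however, a 1:1 pool would not have returned equal numbers. Recounting after washing removes wash losses from the ratio, and the pilots already include capture, filtering and assignment. Tag depletion or saturation will also be unchanged, because each population is labelled separately under the same conditions.

Doublets could shift the yield slightly. Total loading is constant, so their rate should stay at roughly 6–8% on a typical droplet platform. The fraction that are mixed-species, and thus recognisable by barcode, falls from 50% to about 38%. More PBMC–PBMC doublets will therefore escape that filter, but the difference amounts to only a percent or two of the PBMC count.

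Cell supply is ample. At roughly 50–60% recovery, each lane takes about 15,000 cells, of which about 11,000 would be PBMCs. Five lanes need around 55,000, compared with 250,000 available even if half are lost in washing. Loading them together also keeps the time after pooling similar to that in the pilots.

The proportional calculation therefore holds. A 3:1 pool should give about 6,000 PBMCs and 2,000 mouse cells per lane, so five lanes should deliver about 30,000 PBMCs, with sequencing budgeted for about 40,000 assigned cells plus those filtered out. Five lanes meets the target on average with no margin, so a sixth, giving about 36,000 PBMCs, is worthwhile only if 30,000 is a strict minimum.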